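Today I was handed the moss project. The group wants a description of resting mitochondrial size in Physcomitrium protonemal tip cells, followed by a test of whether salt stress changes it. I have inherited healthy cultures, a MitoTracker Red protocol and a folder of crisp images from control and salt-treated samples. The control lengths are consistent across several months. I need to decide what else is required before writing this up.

The resting size is the vulnerable claim. This dye can make Arabidopsis mitochondria look larger and longer than protein markers do. The evidence is slim and may not extend to moss, but months of consistency cannot settle that when every sample was stained.

Above all, I need a stable line with a fluorescent matrix protein, imaged without dye. That supplies my baseline. I will check it against an outer membrane reporter, because the protein could have effects of its own.

To learn whether the inherited protocol is usable, I will divide independent reporter cultures between staining and mock staining. Solvent, incubation, rinses and time under the coverslip must match. I will also hold cell type and light history constant throughout.

Next I will segment both groups identically in the reporter channel, take each culture's median length and average within groups. Percentage bias is 100 × (stained / mock − 1), and resampling cultures will give me a confidence interval. A positive value would suggest that staining lengthens the organelles themselves.

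Within stained cells, I will overlay the two channels. Larger dye outlines would point to a labeling or imaging artifact. Matching outlines would not clear the dye, because a mitochondrion that really elongated would look longer in both.

If there is bias, I will lower the concentration, shorten the incubation and test again. I will accept the protocol only once the interval rules out a difference big enough to change our description. Any surprising shapes can go to electron microscopy of dye-free moss, bearing in mind that thin sections underestimate length.

The old images may still reveal a strong salt response, provided both groups were stained alike, although I will confirm its magnitude with the reporter. For now, I will record the control values as stained lengths that could overstate the resting size.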